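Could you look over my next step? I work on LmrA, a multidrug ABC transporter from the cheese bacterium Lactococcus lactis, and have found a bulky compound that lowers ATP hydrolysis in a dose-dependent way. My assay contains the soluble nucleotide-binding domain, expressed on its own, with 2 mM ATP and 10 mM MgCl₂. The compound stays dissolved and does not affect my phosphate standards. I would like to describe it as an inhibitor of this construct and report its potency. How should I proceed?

Fit your blank-corrected initial rates against log concentration with a four-parameter logistic curve, and report the IC50. A decrease becomes ambiguous with an intact transporter, especially one cycling rapidly in nanodiscs, where transported cargo can make the cycle slower than the empty one. Your isolated domain has no membrane region or transport cavity, so that explanation cannot apply. Keep the solvent constant across doses, repeat with a second protein preparation, and state the ATP concentration beside the result. You can call the compound an inhibitor of this domain's ATPase activity.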